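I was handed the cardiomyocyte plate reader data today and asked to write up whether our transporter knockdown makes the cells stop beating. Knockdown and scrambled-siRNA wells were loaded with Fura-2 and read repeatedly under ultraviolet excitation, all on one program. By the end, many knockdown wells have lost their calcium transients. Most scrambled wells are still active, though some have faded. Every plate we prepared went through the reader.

So I have no idea what these cells do outside that instrument. Ultraviolet light and time in the reader are stresses, and losing the transporter could make either harder to survive. A shared program equalizes the dose, but the damage could still differ. The fading controls add to my doubt.

I need twin plates from each preparation, both carrying knockdown and scrambled wells, with identical dye loading and buffer. One gets the full run while its twin stays warm and dark. Then I will score both for beating with a quick brightfield look.

For each plate I will subtract the fraction of knockdown wells beating from the scrambled fraction, and see whether preparations agree. A deficit on the unread plate is one I can assign to the knockdown under these culture conditions. Any excess on the read plate depends on the measurement. A further plate left inside with the lamp off would separate light from enclosure.

For now, my draft will say that knockdown wells stopped more often during recording, possibly through greater sensitivity to it.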